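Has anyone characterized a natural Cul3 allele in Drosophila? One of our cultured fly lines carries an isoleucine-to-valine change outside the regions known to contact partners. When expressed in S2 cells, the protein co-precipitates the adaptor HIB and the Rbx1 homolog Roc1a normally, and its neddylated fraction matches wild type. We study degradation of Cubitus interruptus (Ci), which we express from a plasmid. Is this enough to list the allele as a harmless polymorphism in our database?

Not yet, because you have not asked whether HIB still catches Ci. A cullin with a conservative change can assemble normally while its adaptor binds substrate poorly, leaving little or no degradation. The evidence is thin and comes from human CUL3, so check it directly in fly cells.

Transfect vector, wild-type Cul3 or your allele, keeping HIB constant and the two cullins equally expressed. Choose a dose below saturation at which wild type plainly reduces Ci. Divide the reduction your allele produces by the reduction wild type produces. Full function gives about one.

Next, repeat those conditions with a short proteasome inhibitor treatment, immunoprecipitate HIB, and quantify Ci relative to recovered HIB. The inhibitor matters because unequal Ci inputs can hide a binding defect.

Finally, use separate dsRNAs against Cul3 and HIB in the carrier line and several wild-type lines expressing Ci and HIB. Verified knockdown that raises Ci everywhere except the carrier suggests that its pathway was already inactive. Confirm with half-life, ubiquitination and transcript measurements, and limit the database entry to Ci.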